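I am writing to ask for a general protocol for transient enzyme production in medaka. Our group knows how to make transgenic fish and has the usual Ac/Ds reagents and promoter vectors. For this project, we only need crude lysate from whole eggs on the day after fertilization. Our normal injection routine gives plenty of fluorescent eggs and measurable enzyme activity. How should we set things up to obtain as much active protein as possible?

The most valuable choice is to pair an ef1αA-driven plasmid with yolk injection. Transgenic work teaches you to target the cytoplasm, because the medaka embryo takes up material from yolk poorly. For whole-egg lysates, that habit can leave you with less than a third of the attainable activity. The benefit depends on the construct: ef1αA, β-actin and capped mRNA are nearly level in cytoplasm, and only ef1αA rises sharply in yolk. Expression in the yolk syncytial layer is a possible but unproven explanation.

1. Clone your coding sequence behind ef1αA in a Ds vector. Add a luciferase-EGFP fusion for tracking if the enzyme tolerates it.
2. Combine the vector and Ac mRNA at final concentrations of 10 and 100 ng/µL, respectively. Keep the Ac mRNA, as the effect of leaving it out is unknown.
3. Arrange one-cell eggs in wells and inject 2–4 nL directly into each yolk. The cell can face any direction.
4. Inject five eggs for every four you would normally use. Survival is modestly lower, although output per injected egg should still roughly triple.
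5. Grow them at 28°C for one day, after which activity falls. Select the fluorescent eggs, expecting nearly all survivors to qualify and most of the signal to be in the yolk.
6. Lyse them with the yolk retained, beginning with 40 eggs in 50 µL of buffer. Measure the cleared supernatant against an uninjected control. When comparing variants, express each activity relative to that lysate's luciferase.

These expectations come from a small evidence base. Verify them by running your candidate constructs at each site and ranking lysate activities, because the share of fluorescent eggs barely distinguishes conditions. When egg supply limits you, weight activity per positive egg by both the survival and positive fractions. Retest for another species or promoter, and retain cytoplasmic injection for germline work or expression in embryonic tissues.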